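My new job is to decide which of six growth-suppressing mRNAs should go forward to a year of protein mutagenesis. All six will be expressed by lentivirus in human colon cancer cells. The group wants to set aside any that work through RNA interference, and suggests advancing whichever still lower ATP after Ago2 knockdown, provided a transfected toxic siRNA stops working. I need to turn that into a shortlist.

The shortlist depends on what a failed rescue means. In human colon cancer cells, Ago2 loss shuts down killing by transfected seed-acting siRNAs, but expressed shRNAs keep killing. An ordinary hairpin would pass our proposed filter, and we could spend a year mutating an irrelevant protein. Above all, then, I need a seed-acting control expressed like the candidates.

I will reverse-transfect 150,000 cells per well in 24-well plates with 25 nM Ago2 or control siRNA pool. After 48 hours I will transduce in 8 µg/ml polybrene, using candidate or empty-vector virus at 50% by volume, and shL3 or scrambled shRNA at MOI 3. Starting 48–72 hours later, I will select with 2 µg/ml puromycin for 48 hours, then reseed in quadruplicate.

In parallel, I will reverse-transfect knockdown and control cells with 10 nM seed-acting or non-targeting siRNA. The Ago2 western is due 96 hours after the first transfection. I will image confluency every 4–6 hours and read ATP 96 hours after the test siRNAs go in, or 120 hours after reseeding for the vectors.

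Other labs' results are mixed, so I want to see how our cells behave. I will use the same guide for the siRNA and the hairpin, and add seed mutants of each. Seed-dependent hairpin activity after knockdown would tell me that the filter cannot exclude RNAi.

A rescued candidate has evidence for RNAi and can be set aside. An unrescued one earns priority only if shL3 is rescued, and that is evidence short of proof, since identically delivered hairpins can differ in Argonaute dependence. I expect shL3 to stay toxic. If it does, I will list the unrescued candidates as unresolved and advise against committing the mutagenesis year on this assay.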